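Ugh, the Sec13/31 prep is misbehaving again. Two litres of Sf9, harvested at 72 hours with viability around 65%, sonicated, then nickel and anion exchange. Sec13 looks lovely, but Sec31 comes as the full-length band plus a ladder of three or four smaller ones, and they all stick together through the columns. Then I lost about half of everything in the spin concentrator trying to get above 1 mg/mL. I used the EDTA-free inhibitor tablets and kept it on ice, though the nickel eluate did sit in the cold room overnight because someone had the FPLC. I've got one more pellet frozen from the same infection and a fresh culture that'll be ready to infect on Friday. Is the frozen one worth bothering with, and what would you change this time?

I'd keep the frozen pellet for a small trial and put your effort into Friday's culture. The ladder is almost certainly proteolysis of Sec31's long, flexible proline-rich region, and the clipped forms still bind Sec13, so they copurify. At 65% viability, much of that probably happened before harvest. To check, boil a chip of pellet directly in SDS buffer and blot for Sec31. If it's mostly full length, a fast prep is worthwhile.

Harvest the new culture at about 48 hours, with viability above 85%, saving samples along the way. Lyse by Dounce, and supplement the tablets with 1 mM PMSF, 10 µM E-64, leupeptin and pepstatin. E-64 matters because baculovirus makes its own cysteine protease. Add 1 mM EDTA after nickel, and book the FPLC so both columns happen that day. If you're held up, snap-freeze the eluate with 10% glycerol.

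The concentrator loss is probably sticking or aggregation, so try skipping it by step-eluting from a 1 mL Q column. Around 0.5 to 1 mg/mL is usually plenty for budding. If you must concentrate, use 10% glycerol, about 300 mM salt and short spins, mixing between them. Freeze single-use aliquots, and if a little ladder remains, test activity before purifying further.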